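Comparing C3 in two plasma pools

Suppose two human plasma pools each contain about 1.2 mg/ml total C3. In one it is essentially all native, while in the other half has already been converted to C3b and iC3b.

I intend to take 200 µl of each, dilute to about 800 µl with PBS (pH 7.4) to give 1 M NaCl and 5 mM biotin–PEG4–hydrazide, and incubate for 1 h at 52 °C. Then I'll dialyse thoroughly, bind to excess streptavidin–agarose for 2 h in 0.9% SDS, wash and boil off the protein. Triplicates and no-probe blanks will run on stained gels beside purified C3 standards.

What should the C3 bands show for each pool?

Let's start with what the probe can attack. Native C3 has an internal thioester in its alpha chain, which C3b and iC3b have already spent. Warming loosens the protein enough for the hydrazide to attach covalently, while high salt suppresses convertase activity. SDS then largely stops untagged fragments from riding along on the beads. Each sample contains 240 µg of C3, roughly 1.3 nmol, against 4 µmol of probe, so we have ample reagent even allowing for C4 and alpha-2-macroglobulin.

We should ask whether water gets to the thioester first, since it outnumbers the probe about 10,000 to one. But neutral water attacks thioesters very slowly, hydroxide is scarce, and a hydrazide is a far better nucleophile that is essentially unprotonated at pH 7.4. We can expect useful labelling with some loss. More importantly, the split between tagging and hydrolysis depends on probe concentration and conditions, which are the same in both tubes. If we recovered only half, we would get 120 and 60 µg, still two to one. To spoil the comparison, hydrolysis would have to erase the bands or differ markedly between pools, and neither is likely.

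Could the hydrazide instead tag the sugars on converted C3? That requires reactive carbonyls, and we have no periodate step, so this background should be small.

We therefore expect C3 bands from both pools, with the half-converted pool about half as intense. On a reducing gel we should see the alpha chain near 115 kDa and the beta chain near 75 kDa, which comes along through its disulfide. C3b and iC3b fragments should be largely absent, the blanks should show little or no C3, and C4 and alpha-2-macroglobulin will add their own bands. The standards will measure recovered C3, with ceilings of about 240 and 120 µg, so the ratio is firmer than the absolute amounts.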